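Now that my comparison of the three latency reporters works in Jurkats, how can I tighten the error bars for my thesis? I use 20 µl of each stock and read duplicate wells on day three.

Your best gain will probably come from matching the stocks by functional titer and repeating the comparison on separate days. Equal 20 µl volumes can deliver quite different doses, and duplicate wells only measure variation within one run.

1. Titer each stock on your Jurkats with five or six threefold dilutions. Choose volumes giving the same transduction, about 10 to 20%, where most positive cells carry one integration. Higher doses can lower the silent fraction, probably because extra proviruses supply more Tat. This may not hold in every system, so plot silent fraction against total transduction for each reporter and compare them where the ranges overlap. For reporters without a constitutive marker, titer with stimulation so that inducible silent copies count too. For luciferase alone, match by vector copy number.
2. Freeze single-use aliquots at minus 80 °C, enough for the whole series, since refreezing costs titer.
3. Keep the cells consistent. Split them the day before, stay below a million per ml and above 90% viability, and use one serum lot and a narrow passage range.
4. Run four or five independent experiments with all three reporters on each plate. Duplicates are fine. Use master mixes, equalize final volumes and fill the edge wells with PBS.
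5. Read at the same hour on day three, with a viability dye, untransduced controls and consistent gates. For flow, aim for at least 400 events in the rarest population you report, which gives about 5% counting error. Normalize luciferase to viable cell number.
6. Express results as the silent fraction of transduced cells or as fold induction, using the same measure across reporters. Average the duplicates, then use repeated-measures ANOVA matched by experiment, log-transforming fold changes. Plot each experiment and the paired differences with 95% confidence intervals.

Your existing data will tell you where to start. Disagreeing duplicates suggest pipetting or low counts, all reporters shifting together suggests cell condition, and one drifting alone suggests its stock. If scatter persists, compare days three, four and five once, as expression may still be rising on day three.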